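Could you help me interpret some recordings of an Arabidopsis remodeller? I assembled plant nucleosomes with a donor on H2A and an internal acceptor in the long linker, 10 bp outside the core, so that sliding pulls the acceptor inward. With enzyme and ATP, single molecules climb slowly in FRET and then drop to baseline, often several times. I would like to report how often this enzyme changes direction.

Normally you would count each drop as a reversal, but a dye entering the core may obstruct sliding and make the DNA slip back. Run your exact construct beside unlabelled nucleosomes in a matched native-gel sliding assay, comparing product intensity divided by total nucleosome intensity. If yours shifts less, the drops may be failed attempts. Also record enzyme without ATP, since binding can give about half the rise and equally frequent resets. Credit the motor only with the excess. Evidence for obstruction is limited and mixed, so let these checks decide.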